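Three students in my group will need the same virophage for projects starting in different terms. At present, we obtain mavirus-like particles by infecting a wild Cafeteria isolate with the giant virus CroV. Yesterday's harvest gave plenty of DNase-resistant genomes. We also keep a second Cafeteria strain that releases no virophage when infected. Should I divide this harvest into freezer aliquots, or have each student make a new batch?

Bank a cloned cell line carrying the integrated virophage, and have all three students induce that line. Your wild isolate may release a different mixture each time, while frozen particles are said to become noninfectious. That claim is thinly documented, but you can check whether a thawed aliquot still multiplies with CroV.

1. Pass the fresh harvest through 0.22 µm filters twice, then expose your second strain to a range of doses without CroV.
2. Allow a week for integration, subculturing every other day.
3. Wash the cells and select a culture with 0.1–0.3 polymerase B copies per host genome by qPCR.
4. Clone at 0.3 cells per well across several plates, since positives will be scarce.
5. Cryopreserve qPCR-positive clones and their unmodified parent. Refrigerate CroV and renew it every few months.

Each student then revives the same clone, adds CroV at a multiplicity of 0.01–0.1, and double-filters the lysate. The small yield usually needs one passage in the parent, at multiplicities of 0.1 for CroV and at most 0.01 for virophage. Before handing out vials, recover and sequence the virophage yourself, since a clone usually captures only one variant.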